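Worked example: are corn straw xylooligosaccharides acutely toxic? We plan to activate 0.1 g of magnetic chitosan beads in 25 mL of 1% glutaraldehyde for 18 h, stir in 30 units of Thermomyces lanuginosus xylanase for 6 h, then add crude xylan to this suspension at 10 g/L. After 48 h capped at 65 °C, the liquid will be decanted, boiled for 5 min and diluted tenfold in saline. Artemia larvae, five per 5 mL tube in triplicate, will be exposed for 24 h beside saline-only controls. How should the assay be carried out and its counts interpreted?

Following the liquid through the steps, I notice that the beads are never washed, so both enzyme and xylan enter the original glutaraldehyde bath. That bath contains about 250 mg, or 2.5 mmol, of glutaraldehyde. Even if the beads were pure dry chitosan, they would offer only about 0.5 mmol of amines, and the enzyme adds little. The amines run out with much of the aldehyde still free.

Would heating remove it? Some will polymerise or react with impurities at 65 °C, but the vessel is capped, and five minutes of boiling will not strip such a water-soluble compound. Tenfold dilution gives a ceiling of 1 g/L, and I would roughly expect hundreds of milligrams per litre, a working biocide concentration. Even 90% loss would leave about 100 mg/L. The oligosaccharides are at most 1 g/L and are unlikely to harm larvae at that level, while stray bead fragments are minor by comparison.

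I also doubt the yield, because prolonged exposure to roughly 100 mM glutaraldehyde may inactivate much of the xylanase. The digest could be lethal while containing little product.

I therefore expect heavy, possibly complete, mortality with healthy saline controls, and those counts would say nothing about oligosaccharide toxicity. I would wash the beads thoroughly after activation, couple the enzyme in fresh buffer, quench with glycine and wash again before adding xylan. After confirming oligosaccharide formation and negligible residual aldehyde, I would test a dilution series at matched salinity and pH beside saline, undigested xylan and a xylan-free blank taken through the whole process. At 24 h, I would count larvae that remain motionless on prodding as dead, attributing dose-dependent deaths to the digestion products only if those controls survive.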